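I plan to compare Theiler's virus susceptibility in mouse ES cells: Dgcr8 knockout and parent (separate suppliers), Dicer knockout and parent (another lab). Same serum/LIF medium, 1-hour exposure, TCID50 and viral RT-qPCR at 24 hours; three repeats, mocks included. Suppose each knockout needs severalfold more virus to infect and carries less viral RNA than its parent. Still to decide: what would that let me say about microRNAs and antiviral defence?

Let's imagine that we conclude microRNAs make these cells more susceptible, and later turn out to be wrong despite clean mocks and consistent repeats. The first place we would look is the history of the lines. A Dgcr8 knockout and parent from separate suppliers could differ in karyotype, differentiation state or receptor abundance, and repeating the infection would simply reproduce that difference.

With one pair, a severalfold clonal effect would be credible. Here, though, we would need a second accident, in an independently derived Dicer pair, pushing the same way by a similar amount. That is possible, but less likely than the shared loss of mature microRNAs. The pairing also helps with the proteins' other jobs, since Dicer's role in making siRNAs and Dgcr8's roles with other RNAs do not readily explain a common phenotype. Losing antiviral RNA interference should, if anything, make Dicer knockouts easier to infect.

We could also go wrong by equating less infection with stronger defence. Cells without microRNAs grow more slowly and express many genes differently, so they might admit less virus or support replication less well. Normalising viral RNA to a stable host transcript handles cell number, and agreement with TCID50 argues against a quirk of scoring cell death. Neither measurement separates active restriction from a poorer host, however, and either could give a severalfold effect. That limits the mechanism we can claim while leaving the susceptibility result intact.

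We could reasonably say that the microRNA pathway promotes susceptibility to Theiler's virus in mouse ES cells, because disrupting it at two separate steps makes them more resistant. This is consistent with microRNAs normally restraining antiviral defence. Re-expressing each gene would strengthen the attribution, while establishing the defence mechanism would require comparable entry and loss of resistance when a candidate pathway, such as MAVS signalling, is blocked.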